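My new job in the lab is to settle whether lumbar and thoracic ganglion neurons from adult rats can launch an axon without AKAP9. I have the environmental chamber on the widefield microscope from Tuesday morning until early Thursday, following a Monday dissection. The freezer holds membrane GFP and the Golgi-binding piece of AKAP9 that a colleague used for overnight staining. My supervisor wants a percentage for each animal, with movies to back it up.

The length of this recording decides my tool. That fragment is fine for staining at 24 hours or short EB3 movies near 36, but over days it makes neurons too unhealthy to follow. I would mistake death for a block and be left watching cells that perhaps barely express it. I need CRISPR knockout. Waiting for protein turnover sounds slow, yet delivery before plating is early enough in these neurons.

On the day of dissection, I will nucleofect about one million cells per reaction, roughly one rat's yield, with membrane GFP and BFP-marked Cas9 targeting AKAP9. Each plasmid goes in at 0.5–1 µg, with a ceiling of 2 µg combined, and the medium gets replaced after two hours. I also need a non-targeting guide and preferably independent AKAP9 guides. Green neighbours lacking BFP give me an extra comparison.

The evidence for depletion is slight, so my guides need their own validation. I will fix parallel dishes at 48 hours for AKAP9 and GM130 staining, without assuming the protein has gone at 24. GM130/γ-tubulin proximity ligation will tell me whether recruitment is lost. Recruitment is transient, so those controls must be fixed at the same time.

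I will acquire a frame every 10–20 minutes between 24 and 64 hours, keeping exposures to 20–50 ms. Using coded files, I will mark the first sustained axon. For each rat, my percentage is 100 times the number initiating, divided by the number of viable neurons that started axonless. Deaths and axons already present get their own columns, and survival has to match controls before I believe any difference.

I expect most controls to sprout and most knockouts to stall. Since knockout removes AKAP9 everywhere, any claim about the Golgi will need short fragment experiments as well. I will make no claim about extending existing axons.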